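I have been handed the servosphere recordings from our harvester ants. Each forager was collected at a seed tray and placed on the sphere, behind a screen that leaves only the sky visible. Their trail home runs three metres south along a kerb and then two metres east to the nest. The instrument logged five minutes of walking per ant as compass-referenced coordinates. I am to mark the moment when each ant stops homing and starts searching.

My first thought is to flag the first sharp turn, but this trail has a corner. An ant can switch to her next leg without pheromone or familiar scenery, apparently prompted by path integration. The sphere is just another unfamiliar place, so that flag could come a whole segment early.

I will cut each virtual path wherever the heading changes by over 60° and holds for at least 20 cm, measuring each segment's heading from its own start. For the second segments I need the Rayleigh statistic, Z = nr², with n ants and mean resultant length r. If they cluster, does the mean's 95% confidence interval include east? That would support retracing, whereas north would suggest backtracking. I should also compare each heading with the bearing from that ant's turn to her virtual nest. Then I repeat for later segments, provisionally marking search where headings scatter.

I must not demand three metres of southward walking, since a switch could come at half that. The evidence comes from one species, so I will record straight-trail ants on the sphere as a check.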